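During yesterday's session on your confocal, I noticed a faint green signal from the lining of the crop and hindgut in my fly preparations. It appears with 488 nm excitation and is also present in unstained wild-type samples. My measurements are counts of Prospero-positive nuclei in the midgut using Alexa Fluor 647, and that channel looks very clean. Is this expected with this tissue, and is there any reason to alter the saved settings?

Yes, that is expected, and there is no reason to change the saved settings. The crop and hindgut are lined with cuticle, which autofluoresces under 488 nm excitation, as your unstained samples show. It won't affect Prospero counts in the midgut with Alexa Fluor 647, so carry on with the same settings to keep your samples comparable.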